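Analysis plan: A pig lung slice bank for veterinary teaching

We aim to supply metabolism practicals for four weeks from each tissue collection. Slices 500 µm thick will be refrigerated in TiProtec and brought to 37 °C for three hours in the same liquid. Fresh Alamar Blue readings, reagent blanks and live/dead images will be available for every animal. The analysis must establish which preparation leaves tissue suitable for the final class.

The primary comparison will be TiProtec with and without 100 µM deferoxamine plus 20 µM LK 614 at day 28. Including these iron chelators by default could be costly. In human lung slices they barely affect metabolism at two weeks, yet can reduce it roughly twofold by three and fivefold by four. That evidence is narrow and may not transfer to pigs, so we will test it directly.

Punches from each slice will be randomized across both formulations and days 14, 21 and 28. After rewarming, triplicates will receive a two-hour Alamar Blue assay. The outcome will be 100 × (mean stored signal − blank) / (mean fresh signal − blank). We will estimate the paired difference between formulations and its confidence interval, treating the animal as the experimental unit.

Neither staining nor agreement at day 14 will decide the choice, since membranes can outlast metabolism and the loss can emerge late. We will adopt the formulation with better day-28 activity. If neither supports the practical, we will collect tissue fortnightly.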